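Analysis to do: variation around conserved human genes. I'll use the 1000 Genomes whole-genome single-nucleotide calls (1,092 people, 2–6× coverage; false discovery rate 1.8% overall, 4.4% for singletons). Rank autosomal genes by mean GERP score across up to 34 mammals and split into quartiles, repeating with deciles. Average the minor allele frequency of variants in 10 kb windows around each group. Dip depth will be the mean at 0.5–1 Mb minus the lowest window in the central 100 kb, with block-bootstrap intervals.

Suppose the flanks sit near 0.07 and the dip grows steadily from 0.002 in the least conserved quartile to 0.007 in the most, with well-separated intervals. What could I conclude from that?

Let's follow a variant from chromosome to average. First it must be detected, and low coverage loses many rare alleles. That raises mean frequency, so poorer coverage near genes would tend to fill the dip. False rare calls could deepen it, but the extra 0.005 on a baseline of 0.07 requires roughly 8% more near-zero-frequency sites specifically around conserved genes. Error rates of 1.8% overall and 4.4% among singletons make such a large, steadily graded excess unlikely.

Next we average over variable sites, leaving invariant ones behind. Could conserved regions simply mutate less? That would mainly reduce the number of variants, with little effect on their mean frequency.

Finally, we pick the lowest of about ten windows, which produces a small dip from noise alone. But each quartile contains thousands of genes and gets the same treatment. This could contribute to the 0.002, but hardly to a steady rise to 0.007.

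So we can conclude that variants are skewed towards rarity around more conserved genes, with the dip growing from about 3% to 10% of the flanking mean. That supports stronger purifying selection in humans in and around genes conserved across mammals. The profile combines direct selection with effects on linked sites, and doesn't separate their contributions.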